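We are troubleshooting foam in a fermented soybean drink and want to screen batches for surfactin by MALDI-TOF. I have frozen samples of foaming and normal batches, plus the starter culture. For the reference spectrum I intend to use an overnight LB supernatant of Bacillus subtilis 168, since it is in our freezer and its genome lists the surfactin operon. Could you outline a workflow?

The usual shortcut is to treat a familiar sequenced strain as the positive control, but carrying an operon does not guarantee its product. Strain 168 has a defective Sfp, the enzyme that activates the lipopeptide synthetases. Your reference would lack surfactin, and you might blame a perfectly good assay.

1. Replace it with a strain whose surfactin production has been chemically confirmed, and process that strain in every run. Keep 168 as a negative control.
2. Grow the producer and your starter on LB, tryptic soy and glucose–glutamate media, sampling between 8 and 72 hours.
3. Spin down cultures and drinks. Extract the pellets with 50% acetonitrile containing 0.1% trifluoroacetic acid, and measure the liquids separately.
4. Acquire m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid.
5. Support assignments with fragmentation, adducts at +22 and +38 Da, and an unfermented blank.

Mix some producer extract into a drink sample too, since food components can suppress ions. Report a batch as having no detectable surfactin only when these controls work and both fractions are negative.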